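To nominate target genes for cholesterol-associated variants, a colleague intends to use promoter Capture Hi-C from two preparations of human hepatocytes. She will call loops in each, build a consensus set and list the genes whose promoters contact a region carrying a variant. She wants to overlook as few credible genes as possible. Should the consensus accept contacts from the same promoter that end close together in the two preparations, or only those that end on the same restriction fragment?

Accepting nearby ends is the better starting point. Loops often recur on neighbouring fragments in good replicates, so requiring the same fragment can remove a gene from her list even when both preparations support its contact with the region.

She should begin by pairing calls that share a bait and lie within 20 kb, then repeat at 2.5 kb and with identical fragment IDs. The benefit is partial and is not the same in every lab, so she should check it before adding the variants. That means shuffling one preparation's calls, with counts per bait and the distribution of distances from baits unchanged, and comparing the percentage of calls without exact matches that gain support.

Switching to GOTHiC for its roughly 50% exact agreement is no substitute, because its calls can agree best while overlapping active chromatin least. Also, a 20 kb match links a gene to a region. Choosing between variant-bearing enhancers a few kilobases apart still takes fragment-level evidence.

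I recommend reporting both agreement rates and nominating genes with the smallest window that preserves most of the gain over chance. If there is no clear gain, she should use identical fragments.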